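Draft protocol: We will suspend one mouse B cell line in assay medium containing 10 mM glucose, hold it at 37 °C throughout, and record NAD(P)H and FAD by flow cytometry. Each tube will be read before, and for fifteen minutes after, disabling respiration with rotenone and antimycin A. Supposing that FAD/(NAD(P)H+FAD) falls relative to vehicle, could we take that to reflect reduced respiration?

Comments: Temperature drift can move fluorescence, but your tubes stay at 37 °C.

Inferring a rate from metabolite levels is riskier when cells have had time to remodel around a fault. That is probably why activated B cells with chronically impaired mitochondrial DNA replication can show near-resting NAD(P)H and a raised ratio despite low respiration. Findings vary between labs, so check the direction if you ever compare genotypes.

Here, each tube is compared with itself minutes earlier. Under acute inhibition within one line, NADH accumulates and the ratio follows oxygen consumption, so your interpretation would stand.

1. Equilibrate for 45–60 minutes and record the baseline.
2. Add both inhibitors at 1 µM each, or vehicle, and reread.
3. Calculate ratios from medians, and report a fall as reflecting reduced respiration.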